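A reporter gene can light up while its DNA stays methylated. I've been reading that certain drugs do this in cancer cells carrying a little truncated DNMT1, the enzyme that maintains those silencing marks. The damaged enzyme probably also fails to gather other repressors, so crediting the signal to demethylation would be wrong.

My other reading concerns RNA helicases, which release partners as they use ATP. A mutation intended only to block that cycle can also reduce partner binding, perhaps by distorting the protein. Both tools have a second defect that their labels don't advertise.

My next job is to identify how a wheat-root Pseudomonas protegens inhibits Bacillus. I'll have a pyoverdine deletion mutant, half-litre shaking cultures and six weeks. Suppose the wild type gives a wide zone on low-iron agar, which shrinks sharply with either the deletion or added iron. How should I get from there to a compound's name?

My label says "no pyoverdine", and the unadvertised defect, corresponding to lost repressors or lost partners, would be another missing metabolite. I'd then overrate pyoverdine. As with the helicase, I should work from the wild type, though here I need to separate its products.

Shutting down pyoverdine synthesis can take a separate antimicrobial activity with it in P. putida. That rests on one strain and may not apply to mine, but deletion and iron would still implicate only the pathway.

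I'll extract cells and supernatant with ethyl acetate, saving the aqueous phase for pyoverdine. I'll take reversed-phase HPLC to 100% acetonitrile, hold there, and assay every fraction beside the mutant's. I'll also try several low-iron media for pyoverdine production without inhibition. Pyoverdine gets named only if the activity stays with it and the pure material matches the inhibition at my strain's own concentrations.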